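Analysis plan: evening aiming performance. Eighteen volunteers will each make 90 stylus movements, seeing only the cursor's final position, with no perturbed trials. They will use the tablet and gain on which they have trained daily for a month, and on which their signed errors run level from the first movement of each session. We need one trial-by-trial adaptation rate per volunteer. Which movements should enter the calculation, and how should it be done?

Trial selection matters when people are learning an unfamiliar gain. Their rate is then lower early in the session than late, and a whole-session estimate can make differences in starting error look like differences in adaptation. Our volunteers are practised at this gain and their errors are flat from the outset, so there is no initial transient to exclude. Dropping early movements would only cost precision.

For each volunteer, we will code overshoots as positive and undershoots as negative, keeping the movements in order. The 90 errors give 89 consecutive pairs. We will fit e[t+1] − e[t] = b0 + b1·e[t] to these pairs by robust regression, where e[t] is the error on movement t. The adaptation rate is −b1.

Because independent noise yields a rate near one, we will also shuffle each volunteer's errors repeatedly and refit. A rate within the shuffled range will not be described as evidence of correction.

We will use all 90 movements and report each rate with its confidence interval.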